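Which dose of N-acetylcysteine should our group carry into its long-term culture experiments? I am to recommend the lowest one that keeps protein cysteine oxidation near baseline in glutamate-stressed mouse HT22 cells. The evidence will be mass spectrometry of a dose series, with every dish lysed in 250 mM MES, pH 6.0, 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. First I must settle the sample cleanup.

My recommendation depends on retaining protein at every dose. I'm tempted to add base before SP3 bead cleanup, but mouse cell protein already binds well in this acidic mixture, N-ethylmaleimide included. I'd be adjusting a whole rack of tubes for nothing.

Once blocking and DNA shearing are done, each tube needs just 200 µg of protein in 200 µl, 2 mg of carboxylate magnetic beads and 400 µl of absolute ethanol, followed by two 80% ethanol washes. I'll bind the entire series at pH 6.0 and save the alkaline buffer for digestion.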